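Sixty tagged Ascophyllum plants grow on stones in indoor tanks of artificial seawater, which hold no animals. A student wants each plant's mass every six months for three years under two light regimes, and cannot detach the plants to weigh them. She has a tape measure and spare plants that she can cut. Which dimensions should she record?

Mass is proportional to volume, which is roughly length L times cross-sectional area. A bundle of maximum circumference C has area C²/4π, so mass B scales with LC².

This assumes that the tape encloses only seaweed. Where mussels settle, they add girth and bind shoots that break when separated, so repeated surveys need the less precise girth 2–3 cm above the holdfast. These tanks hold no animals, so the assumption stands.

She should therefore use maximum circumference as usual. She can measure and weigh the spares, fit ln(B) = a + b ln(LC²), and back-transform her predictions with a bias correction.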